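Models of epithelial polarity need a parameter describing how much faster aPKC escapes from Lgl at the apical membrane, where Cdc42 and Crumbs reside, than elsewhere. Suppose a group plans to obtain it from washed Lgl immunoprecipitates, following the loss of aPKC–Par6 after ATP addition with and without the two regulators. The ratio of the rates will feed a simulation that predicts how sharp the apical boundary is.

Taking this ratio directly from washed beads understates the regulation, and the simulation inherits the error. Isolated complexes act largely nucleotide-free, so ATP bypasses the slow ADP release that the regulators apparently stimulate, inflating the basal rate.

Rebuild the product state with 10 µM ADP and 10 mM MgCl2 beforehand. Then measure initial rates at 16 °C with 100 µM ATP, with and without regulators. Occupancy is inferred, so verify that ADP strongly lowers the basal rate. Treat the resulting ratio as an in vitro estimate, and test a range around it in the model.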